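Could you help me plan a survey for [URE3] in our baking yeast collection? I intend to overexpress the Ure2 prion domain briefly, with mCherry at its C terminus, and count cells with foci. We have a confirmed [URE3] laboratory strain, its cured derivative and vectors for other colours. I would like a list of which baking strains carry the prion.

Most people would check that the fusion is biologically active, then list every diffuse strain as prion-free. That reasoning fails for another yeast prion, [PSI+]. Overexpressed Sup35NM-mCherry can induce the prion and enhance nonsense suppression, yet it usually looks diffuse in [PSI+] cells where Sup35NM-GFP shows foci. Whether Ure2 fusions share this failure is not established, so test yours before the survey.

Build the matching GFP fusion. Induce both versions under identical conditions in your confirmed strain and its cured derivative, and compare the fractions of cells with foci. Keep mCherry only if it gives clear foci in the positive about as often as GFP and remains diffuse in the cured cells. If neither gives foci, examine the induction and recheck the reference strain's prion.

Carry those controls through the survey. Confirm candidates independently in uninduced cultures, since overexpression can create aggregates. If mCherry falls short of GFP, run the collection with GFP and repeat any negatives scored only in red.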